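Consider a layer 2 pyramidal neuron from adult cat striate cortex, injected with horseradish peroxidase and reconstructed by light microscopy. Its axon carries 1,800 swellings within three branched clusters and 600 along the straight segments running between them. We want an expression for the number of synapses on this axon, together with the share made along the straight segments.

A swelling enters the count because the axon widens there. Some widenings are synaptic boutons, while others enclose mitochondria with no vesicles, and light microscopy cannot reliably separate them.

Let a swelling contribute one synapse with probability p, and none otherwise. Summing over N swellings gives an expected synapse number of N × p. Equating swellings with synapses silently sets p = 1.

That is nearly true in clusters, but on linking segments in these cells p is about 0.55. The sum must therefore be split by location:

S ≈ 1 × N(cluster) + 0.55 × N(link).

Here, S ≈ 1,800 + 330 = 2,130. The linking share is 330/2,130, or about 15%, whereas raw counts imply 25%. The linking number itself would have been too high by a factor of 1/0.55, roughly 1.8.

Letting p range from 0.4 to 0.7 gives 240 to 420 linking synapses. Calibration is sparse, so even this range may be too narrow. To measure p directly, follow swellings chosen by light microscopy through serial electron micrographs, retaining nonsynaptic ones in the denominator.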